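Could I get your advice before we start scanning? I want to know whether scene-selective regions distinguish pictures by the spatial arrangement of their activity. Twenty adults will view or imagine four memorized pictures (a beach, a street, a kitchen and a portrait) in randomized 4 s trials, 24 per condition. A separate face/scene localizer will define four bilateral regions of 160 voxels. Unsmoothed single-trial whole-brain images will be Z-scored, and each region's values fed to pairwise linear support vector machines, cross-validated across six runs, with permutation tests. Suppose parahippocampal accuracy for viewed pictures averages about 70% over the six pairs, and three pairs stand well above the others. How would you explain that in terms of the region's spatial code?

Before interpreting that, consider what the classifier can use. Reading accuracy as evidence of a spatial pattern works best when the stimuli drive a region about equally, as comparable exemplars of one category often do. Your set lacks that property. It contains three scenes and a portrait, and you select parahippocampal voxels precisely because they respond more to scenes than faces.

A linear support vector machine can exploit this simply by summing the voxels. Z-scoring each whole-brain image removes the brain-wide mean but leaves this small region's rise or fall intact. Cross-validation and permutation tests won't flag it, because the amplitude difference is real and reproducible.

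The effect should be large enough to dominate, and the arithmetic fits: exactly three of your six pairs contain the portrait. As an illustration, 85% on those and 55% on the scene pairs would average 70%. The scenes could also differ in mean response, although probably much less.

I would therefore expect the three strong pairs to be portrait versus beach, street and kitchen, explained mainly by overall scene preference. The 70% would not establish a spatial code for individual pictures. Check the pair identities, report the three scene pairs separately, and compare against a classifier given only the regional mean. Then repeat with each trial's mean removed within the region, remembering that a fixed pattern scaled up or down can survive this, so a correlation-based classifier is a useful addition. Scene-versus-scene decoding that survives would support your claim. Since you haven't started, consider replacing the portrait with a fourth scene.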